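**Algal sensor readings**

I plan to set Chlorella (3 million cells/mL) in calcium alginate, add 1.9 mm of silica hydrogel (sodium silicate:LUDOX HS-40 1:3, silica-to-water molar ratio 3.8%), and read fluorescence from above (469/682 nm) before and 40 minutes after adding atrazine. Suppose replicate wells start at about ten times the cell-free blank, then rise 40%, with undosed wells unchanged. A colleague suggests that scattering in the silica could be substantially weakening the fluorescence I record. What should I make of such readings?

Atrazine blocks electron transfer at the QB site of photosystem II, so absorbed light that would have driven photosynthesis is partly re-emitted as chlorophyll fluorescence. The alginate and silica hold the cells in place while letting this small molecule diffuse in. Your measurement is the change in each well relative to its own starting signal.

Could scattering in the silica distort that change? It would have to either bury the signal in background or alter during the exposure. LUDOX particles are roughly 12 nm across, far smaller than either wavelength, and a thin, water-rich gel made from them is usually clear to slightly hazy. Aggregates may cost you some light, especially in the blue, but a starting signal ten times the blank shows that plenty gets through. Any fixed loss also cancels in the ratio: even if the gel halved the algal signal, it would halve both readings. The unchanged undosed wells show that the optics are stable over 40 minutes, and trace atrazine has no plausible way to make the gel clearer.

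You can therefore read the rise as a real response to atrazine, which has reached the cells and inhibited photosystem II. Subtract the cell-free blank and report each well's change from baseline. If your 40% refers to raw readings, the algal signal has gone from about 9 to 13 blank units, a rise of roughly 44%.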